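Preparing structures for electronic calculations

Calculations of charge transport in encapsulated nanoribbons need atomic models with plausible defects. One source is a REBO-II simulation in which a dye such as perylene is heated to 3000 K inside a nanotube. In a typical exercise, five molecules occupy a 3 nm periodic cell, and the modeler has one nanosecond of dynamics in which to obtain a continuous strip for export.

Lower the C–H bond energy to about 3.8 eV, and not much further, by increasing its attractive exponent from 1.4344 to 1.54 Å⁻¹. Unmodified bonds prevent fusion on this timescale, whereas a cut of 1 eV or more is likely to bare the edges and yield cages. Retain every hydrogen atom so that edges can be recapped. For each precursor, step through 1.50–1.57 by 0.01, and export only flat, hexagon-rich products bearing roughly 0.3 hydrogens per carbon. Because the potential is tuned to give this product, its formation rates should not be read as real.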